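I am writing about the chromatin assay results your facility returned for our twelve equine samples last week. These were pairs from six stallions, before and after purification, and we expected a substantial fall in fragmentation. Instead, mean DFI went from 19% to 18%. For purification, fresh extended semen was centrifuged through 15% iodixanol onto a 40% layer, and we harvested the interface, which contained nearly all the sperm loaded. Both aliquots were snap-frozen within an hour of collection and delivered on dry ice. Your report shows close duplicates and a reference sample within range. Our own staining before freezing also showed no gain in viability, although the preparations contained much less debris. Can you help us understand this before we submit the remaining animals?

The likeliest explanation is that the purification cleaned and concentrated the sperm without selecting among them. Intact, dead and DNA-fragmented sperm all pass through 15% iodixanol (about 1.08 g/mL) and stop on 40% (about 1.21 g/mL), leaving light debris above. That fits your nearly complete recovery and unchanged viability. Selection needs a layer of about 30% (1.16 g/mL), where most intact sperm float and damaged ones tend to sink. The duplicates and reference support the assay, and 19% versus 18% is effectively no change.

Separation may vary between stallions, so please hold the remaining animals until you have run a small pilot:

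1. Split ejaculates from three stallions, preferably those with the highest DFI, into untreated, current method, 30% iodixanol and silica colloid portions.
2. For the 30% portion, mix extended semen 1:1 with 60% stock. Layer 2 mL each of 40%, this mixture and 20%, from the bottom up. Spin at 1,000 g for 20 minutes and collect the 20/30 interface, avoiding the surface and cushion bands.
3. For the colloid, layer semen extended to no more than 100 million sperm/mL over Androcoll-E or EquiPure. Spin at 300 g for 20 minutes in a swinging bucket with the brake off, then collect the pellet with a clean pipette and wash once.
4. Check recovery, motility and viability before submitting. Recovery of roughly 30 to 60% with better quality suggests real selection, though high DFI ejaculates may yield nearer 20%.
5. Snap-freeze all portions at the same time after collection, in the same buffer and at similar concentrations, and send them for one assay run. Keep a spare of each.

Use whichever method lowers DFI consistently for the remaining animals, expecting smaller gains where starting values are low. If viability improves but DFI does not, the damage may lie in live sperm too, and swim-up is worth trying because the assay needs few cells.

Should your study require iodixanol and separation remain poor, add 24 and 27% steps and check each fraction's viability before choosing one to submit. Your six untreated results remain valid baselines either way.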